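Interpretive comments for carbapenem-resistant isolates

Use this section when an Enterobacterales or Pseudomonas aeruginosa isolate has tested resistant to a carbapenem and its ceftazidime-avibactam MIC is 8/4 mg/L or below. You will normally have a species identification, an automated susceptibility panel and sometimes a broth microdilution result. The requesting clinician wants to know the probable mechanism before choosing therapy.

1. Keep metallo-β-lactamases (MBLs) among the possibilities for every species. Routine media, including microdilution broth, can provide too little zinc for an active MBL to produce resistance.

2. Perform PCR or lateral flow testing for NDM, VIM and IMP, preferably before therapy. The proportion of carriers that look susceptible differs between collections, so the MIC cannot substitute for this.

3. Telephone positive findings to the clinician and mark the susceptible result unreliable, because treatment response is uncertain.

4. Assess activity when results conflict or direct assays are unavailable, since a detected gene may be nonfunctional. Incubate one 10 µg meropenem disk per broth suspension, with and without 5 mM EDTA, for four hours, then overnight on susceptible E. coli. When the EDTA-free test is positive, a zone increase of at least 5 mm indicates an MBL. Serine carbapenemases can conceal the increase. Sequence inactive genes.

5. For active enzymes, compare replicate MICs with and without zinc sulfate at several levels across 0.07–0.17 mM, including strain and growth controls. Persistent susceptibility excludes nothing. Do not report these MICs, because supplementation is unvalidated and thinly supported.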